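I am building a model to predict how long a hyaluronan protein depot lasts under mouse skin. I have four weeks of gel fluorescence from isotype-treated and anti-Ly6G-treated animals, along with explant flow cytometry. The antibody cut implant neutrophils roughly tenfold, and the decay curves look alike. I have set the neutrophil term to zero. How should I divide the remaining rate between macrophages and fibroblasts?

Restore the neutrophil term first. The remaining tenth may provide all the oxidant needed, so your curves cannot distinguish zero contribution from a response that saturates at low counts.

Measure time to half of baseline signal in gp91phox-deficient mice and sex- and background-matched controls. Then follow depots after irradiation and stem cell transplantation, counting their cells before and as breakdown begins. If losing the oxidative burst stalls decay, and decay resumes with returning neutrophils, try a saturating neutrophil term. Both interventions affect other lineages, so they cannot assign each cell type a share.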